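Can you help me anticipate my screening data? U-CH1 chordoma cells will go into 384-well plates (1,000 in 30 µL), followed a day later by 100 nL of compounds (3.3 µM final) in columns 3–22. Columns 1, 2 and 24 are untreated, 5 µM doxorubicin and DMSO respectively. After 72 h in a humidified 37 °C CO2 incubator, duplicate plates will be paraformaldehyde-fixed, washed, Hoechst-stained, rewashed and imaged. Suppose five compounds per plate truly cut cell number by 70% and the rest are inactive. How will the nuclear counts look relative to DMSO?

What stands out is that all your DMSO wells are in column 24, on the plate's edge, while most compounds sit further in. Outer wells evaporate faster, and with 30 µL held for four days, they can end up with somewhat fewer cells. Any such deficit would enter the denominator of every result, and duplicate plates with the same layout would share it.

How large would it need to be to matter? In a humidified incubator, a rough allowance is anything from no deficit to 20%. If inactive interior wells gave 1,000 nuclei in the imaged area, true hits would give 300. With DMSO wells at 800, these would read as 125% and 38%. The baseline shifts, but the hits still have less than a third as many nuclei as their neighbours. Column 24 would have to lose about 40% of its cells before the hits rose above a 50% cutoff. That would be a severe edge effect, and obvious on a plate heat map.

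You also have a good second reference built in. Of the 320 compound wells, 315 are inactive and contain the same roughly 0.33% DMSO, so their median will tell you directly whether column 24 is reading low, and you can normalise to it if so.

Expect five clearly separated wells per plate at about 30% of the DMSO count, or a little higher, with the same compounds appearing in both duplicates. The rest should cluster around 100%, or modestly above, with ordinary scatter from seeding and washing. Untreated wells should be close to DMSO, and doxorubicin wells should be well below it. Your five hits should be easy to pick out.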